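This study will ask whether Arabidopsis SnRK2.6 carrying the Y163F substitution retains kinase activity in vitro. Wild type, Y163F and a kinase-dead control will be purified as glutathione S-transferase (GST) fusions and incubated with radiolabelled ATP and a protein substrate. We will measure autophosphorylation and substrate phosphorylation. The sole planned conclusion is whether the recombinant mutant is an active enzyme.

A fusion assay measures the activity of a particular construct and preparation, which can differ from the effect of the substitution alone. This matters for SnRK2.6 Y182F, which is active with maltose-binding protein (MBP) but nearly inactive with GST, even though wild type works with both. Judging such a mutant calls for both fusions side by side, and calling a residue dispensable calls for rescue in plants.

Our substitution is Y163F, which stays active as either fusion, and our question stops at whether it has kinase activity. A second tag would not change that answer. The analysis will therefore use the GST proteins alone.

1. We will verify all three constructs by sequencing, confirming in particular that the altered tyrosine is at position 163.

2. We will estimate the concentration of full-length fusion and use equal molar amounts, so that differences in signal do not simply reflect differences in enzyme input.

3. We will collect a short time course, resolve the samples on one gel, and quantify an unsaturated exposure. Rates will come from the interval over which signal rises linearly.

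4. Relative activity will be (Y163F rate − kinase-dead rate)/(wild-type rate − kinase-dead rate). The kinase band and the substrate band will each have their own ratio.

5. We will repeat the assay with fresh preparations and show the variation between them. A run will count as valid only when wild type clearly exceeds the kinase-dead control.

6. The report will give activity relative to wild type and identify the proteins as GST fusions assayed in vitro.

Reproducible, time-dependent labelling above the kinase-dead background will be accepted as showing that Y163F retains kinase activity, and we will proceed with the single tag.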